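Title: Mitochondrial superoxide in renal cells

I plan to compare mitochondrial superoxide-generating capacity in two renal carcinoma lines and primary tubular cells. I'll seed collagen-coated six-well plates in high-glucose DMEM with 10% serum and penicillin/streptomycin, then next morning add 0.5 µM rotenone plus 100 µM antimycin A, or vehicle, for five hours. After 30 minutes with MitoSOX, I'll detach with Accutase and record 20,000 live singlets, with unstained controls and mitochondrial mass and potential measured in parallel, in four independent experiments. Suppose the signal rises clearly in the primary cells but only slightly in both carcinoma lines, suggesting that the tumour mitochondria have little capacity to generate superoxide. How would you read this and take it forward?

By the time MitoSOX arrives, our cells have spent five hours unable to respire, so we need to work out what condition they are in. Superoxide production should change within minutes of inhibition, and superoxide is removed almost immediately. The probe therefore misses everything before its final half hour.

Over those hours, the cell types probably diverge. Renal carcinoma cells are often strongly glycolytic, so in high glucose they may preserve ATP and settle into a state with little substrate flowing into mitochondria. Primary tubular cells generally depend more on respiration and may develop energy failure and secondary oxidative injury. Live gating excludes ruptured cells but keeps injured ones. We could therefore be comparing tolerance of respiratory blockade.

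What would the tumour cells do if that tolerance were taken away? It depends on something we supply, the roughly 25 mM glucose in the medium, which feeds both glycolytic ATP and the NADPH that sustains antioxidant defences. If this support keeps the signal low, the same mitochondria should respond once it is withdrawn. Reading earlier would leave the support in place, and more inhibitor is unlikely to help when antimycin is already at 100 µM. Glucose is therefore the variable to test first, although its effect differs between laboratories and we must check it in our lines.

I would not infer low capacity yet. We should rinse each cell type and give vehicle or inhibitors in medium with or without glucose, using dialysed serum so that we do not add glucose back. We can keep five hours unless the starved cells begin dying, in which case we shorten all arms. If the carcinoma signal rises well above glucose-free vehicle, the original result reflected masking. If it stays small with comparable mass and potential, low capacity becomes more credible.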